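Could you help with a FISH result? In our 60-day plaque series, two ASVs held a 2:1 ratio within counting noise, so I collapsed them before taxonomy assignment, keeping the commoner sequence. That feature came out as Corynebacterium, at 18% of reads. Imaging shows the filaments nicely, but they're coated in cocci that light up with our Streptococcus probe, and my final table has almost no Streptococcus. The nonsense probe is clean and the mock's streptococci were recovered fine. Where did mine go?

Your streptococci most likely went into the Corynebacterium feature when you collapsed the pair. A ratio that is flat within counting noise does not establish that two sequences share a cell, and keeping the commoner one would have given both organisms its name. If so, that 18% is really about 12% Corynebacterium and 6% Streptococcus.

Your images fit the corncob structures well known in plaque, where streptococci coat Corynebacterium filaments. That physical partnership could hold two organisms at a steady ratio, mimicking different 16S copies within one genome.

To check, go back to the table from before the merge and classify both sequences separately against eHOMD or SILVA, then BLAST each against whole genomes of both genera. Copies from one genome usually differ by about 1% or less, whereas these genera will differ at dozens of bases. If you overwrote the table, rerun denoising from the raw reads.

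If the minor ASV is Streptococcus, restore both features and redo the affected analyses. Review any other merges too, keeping those where the variants covary tightly and both match exactly at separate loci in one genome. Report close pairs without such a match both ways, since your strain may be unsequenced. Should both of your ASVs prove to be Corynebacterium, follow Streptococcus counts through each filtering step, and if they are missing even from the raw reads, try stronger bead beating on spare plaque.

A partnership that steady over 60 days would be worth reporting alongside the images. Just don't read 2:1 as a cell ratio, since 16S copy number and extraction efficiency also affect it.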